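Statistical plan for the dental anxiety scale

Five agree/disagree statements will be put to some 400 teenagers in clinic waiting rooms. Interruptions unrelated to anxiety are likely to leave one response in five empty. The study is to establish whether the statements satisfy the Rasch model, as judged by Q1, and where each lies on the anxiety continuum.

One blank in five, on so short a scale, is enough for filling with rounded Rasch predictions to make Q1 usually reject a true model. We will fit observed responses only, by marginal maximum likelihood, where false rejection is about 10%.

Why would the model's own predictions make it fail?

Rounding causes most of the excess. It turns a 60% chance of agreement into certain agreement, whereas drawing at random from the same probabilities brings rejection close to 5%. Any filled table will therefore use draws, and statement locations will come from the unimputed fit.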